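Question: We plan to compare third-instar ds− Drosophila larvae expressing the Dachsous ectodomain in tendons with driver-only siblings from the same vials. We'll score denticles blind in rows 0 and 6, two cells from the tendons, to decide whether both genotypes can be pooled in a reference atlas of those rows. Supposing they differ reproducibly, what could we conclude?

Best answer: Rearing differences would be most people's worry, but your larvae share vials.

Your design compares an added protein with its absence, which lumps its specific action together with any side effects. That misleads when the total is attributed to one mechanism. In range measurements it can suggest propagation, because these distant rows can shift even in larvae lacking Fat, the partner Dachsous needs for signalling.

Such a shift may well contribute here. However, you are asking only whether the genotypes are interchangeable, and a difference of any origin means they aren't. Your two groups are sufficient. Report the difference for each row, with a confidence interval across larvae, and give the genotypes separate atlas entries.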